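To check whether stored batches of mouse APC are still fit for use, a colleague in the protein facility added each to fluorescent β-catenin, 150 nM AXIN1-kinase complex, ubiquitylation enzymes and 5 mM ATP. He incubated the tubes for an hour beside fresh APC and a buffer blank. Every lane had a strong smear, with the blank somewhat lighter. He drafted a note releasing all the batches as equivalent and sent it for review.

The release should wait, because this assay could barely distinguish a good batch from a half-active one. The strong blank shows that the AXIN1 complex is doing much of the work. When the blank uses half the substrate, even perfect APC can only double the signal.

Repeat the test with GSK3 partly inhibited in all tubes, including the blank and the fresh standard. Reactions lacking functional APC lose the most, so the gap can open to around sixfold. A sensible first setting is 5 µM CHIR-99021, added before the ATP, with a stop at 30 minutes. It is not validated for these preparations, so first run standard and blank across 0 to 20 µM at constant DMSO. Keep the dose that gives the highest ratio while the blank remains quantifiable and substrate is left over.

Measure the poly-ubiquitylated fraction of β-catenin in each lane, and calculate potency as (batch − blank)/(fresh − blank) over three independent runs. Use kinase-dead GSK3β to define true background, since this dose leaves the reaction running. Retitrate whenever the ATP or kinase concentration changes.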